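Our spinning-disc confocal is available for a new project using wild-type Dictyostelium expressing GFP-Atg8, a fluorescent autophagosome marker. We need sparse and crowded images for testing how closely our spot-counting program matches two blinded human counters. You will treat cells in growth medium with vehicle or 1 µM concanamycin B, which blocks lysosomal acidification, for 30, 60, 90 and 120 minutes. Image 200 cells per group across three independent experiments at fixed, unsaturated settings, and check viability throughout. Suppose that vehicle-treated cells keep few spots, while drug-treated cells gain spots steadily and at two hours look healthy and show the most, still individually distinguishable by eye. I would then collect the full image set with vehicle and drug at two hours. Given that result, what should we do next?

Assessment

These images only need to provide sparse and crowded fields that people and software can both count, so we should judge the pilot against that purpose.

Extra spots after concanamycin B need not mean that more autophagosomes are forming. Blocking acidification slows their clearance and preserves GFP fluorescence that acid would otherwise quench, and some spots might be aggregates of the marker. That would matter for a claim about autophagy, but the program and the counters see the same bright objects whatever their origin, so our comparison is unaffected.

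Crowding could hide spots by merging them, leaving the humans without a dependable count. Yet in the result we are supposing, spots remain individually distinguishable at two hours, and unsaturated settings keep bright neighbours from being clipped into one patch. The steady rise also gives no hint that spots are collapsing into a few large bodies. Any close pairs that the program merges and people separate are just what the test should expose.

Dying cells could round up and develop bright patches that make the images unrepresentative, but we will have followed viability throughout and found healthy cells at the very time chosen. Vehicle cells might conversely offer too little to count, but they retain a few spots, and nearly empty cells usefully show whether the program invents objects in diffuse cytoplasmic fluorescence. With 200 cells per group across three independent experiments, the contrast is also unlikely to reflect one unusual culture.

None of these concerns gives us a reason to change course, and I am confident that two hours is a sound choice given that result. It provides the widest range of spot numbers we tested while keeping the cells healthy and the spots countable. We should go ahead and collect the full vehicle and drug image set at two hours with the same settings, then compare the program with the two blinded counters as planned.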